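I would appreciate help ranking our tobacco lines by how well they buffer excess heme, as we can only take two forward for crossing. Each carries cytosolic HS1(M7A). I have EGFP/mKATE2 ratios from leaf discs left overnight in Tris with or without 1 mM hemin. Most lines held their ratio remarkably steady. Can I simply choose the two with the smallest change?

Those steady ratios may mean that the cells never received extra heme. Hemin without surfactant can leave cytosolic sensors unchanged, probably because it enters discs poorly. This varies among labs, so test it beside the precursor 5-aminolevulinic acid (0, 0.5, 1 and 2 mM, 24 hours, darkness), which raises heme internally and lowers the ratio. Confirm the opposite shift with 125 to 500 µM gabaculine. Both work in cytosol, plastids and mitochondria, though barely in nuclei. Compare lines using these mock-normalized dose responses, remembering that they reflect synthesis as well as buffering.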